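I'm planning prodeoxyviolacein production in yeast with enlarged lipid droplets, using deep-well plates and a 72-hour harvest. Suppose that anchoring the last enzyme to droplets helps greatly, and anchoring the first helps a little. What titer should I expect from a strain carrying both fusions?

Each fusion would earn its gain without the other present, but together they must share a location. Whatever one use takes from a limited stock is unavailable to another. A splicing protein can similarly fail to gather at damaged DNA, probably because splicing keeps most copies occupied.

Your limited stock appears to be droplet surface. The weaker fusion may displace the stronger, so multiplying their gains could badly overestimate the titer. It can fall below half that of the better fusion alone, though labs working on other pathways have seen no loss.

Settle the best single design first, trying the last enzyme, with its oil-loving substrate, both inward and facing the cytosol. Keep the first enzyme facing the cytosol. Then run the double beside the best single fusion and blot each protein alone and combined. Lower abundance would suggest competition.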